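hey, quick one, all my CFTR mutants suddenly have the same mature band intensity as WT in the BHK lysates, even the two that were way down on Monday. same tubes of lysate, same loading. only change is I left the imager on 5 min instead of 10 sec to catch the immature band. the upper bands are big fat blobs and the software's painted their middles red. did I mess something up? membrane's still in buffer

You've just overexposed it, and the blot should be fine. The red marks saturated pixels, so the mature bands have all hit the detector's maximum and look alike.

Drain the membrane, add fresh ECL and take a series at about 2, 10, 30, 60 and 300 seconds. Quantify mature band C from the longest exposure with no red in those bands, and Monday's differences should return.

Use a longer exposure for immature band B, comparing lanes within that image. For a C/(B+C) ratio, use one exposure where B is detectable and C is still unsaturated.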